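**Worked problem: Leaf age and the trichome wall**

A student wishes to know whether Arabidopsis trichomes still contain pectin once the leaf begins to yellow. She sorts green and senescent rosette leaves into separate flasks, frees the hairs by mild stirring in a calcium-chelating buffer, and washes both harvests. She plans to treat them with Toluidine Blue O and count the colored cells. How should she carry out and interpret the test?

A hurried count would label many pectin-containing hairs as depleted, whatever their age. Five minutes suffices after vortexing with beads, but stirred hairs color slowly, possibly because their walls escape injury.

She should therefore hold both harvests in 0.01% dye for a full hour in darkness before counting pinkish purple cells. Since age might also alter uptake, she should confirm that a two-hour aliquot adds no positives, and otherwise lengthen both incubations equally. Depletion becomes worth testing chemically only when paleness outlasts this treatment and Ruthenium Red also gives little color.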